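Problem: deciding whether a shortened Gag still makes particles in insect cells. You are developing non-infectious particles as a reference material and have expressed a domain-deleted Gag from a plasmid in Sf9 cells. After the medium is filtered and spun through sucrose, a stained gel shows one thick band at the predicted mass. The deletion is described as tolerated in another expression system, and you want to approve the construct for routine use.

Approving it now could mean labeling a preparation as particles when it contains none. Assembly-defective Gag can pellet in abundance, probably because aggregates leave on membrane pieces that pass the filter. Tolerance in another system may not carry over.

1. Express the mutant, full-length Gag and empty vector side by side in your Sf9 cells.

2. Quantify pellets and lysates with one detection method. Compute 100 × (mutant pellet/lysate) / (full-length pellet/lysate), and record it as relative release of pelletable Gag.

3. Perform thin-section electron microscopy, however normal that value looks. This is the deciding step. Fix cells from independent transfections at harvest, typically near 48 hours, and inspect the plasma membrane, cytoplasm and extracellular space. Confirm that full-length Gag gives dense spheres about 100 nm in diameter.

4. Read the gel and images together. A band with round buds and free shells supports particle formation. A band with only wide, dense membrane patches points to faulty assembly. Little or no band suggests a scission defect if particles are tethered, or a targeting defect if they are inside the cell. Expression with neither band nor structures suggests that assembly fails early.

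5. When the two disagree, image the pellet, since sections can miss scarce or irregular particles. Do not substitute protease protection or myristoylation dependence, because vesicles carrying Gag could pass both tests.

6. Record only what you have shown. Without images, state that the protein is released in pelletable form and that particle formation is unresolved. With only abnormal structures, state that the domain is required for recognizable particles in these conditions. The deletion may simply cause misfolding, so do not infer essential assembly contacts.

Evidence for this artifact is narrow and qualitative, and your own images must show whether it applies in insect cells. Once a construct is seen to form particles, pelleting is suitable for tracking yield.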